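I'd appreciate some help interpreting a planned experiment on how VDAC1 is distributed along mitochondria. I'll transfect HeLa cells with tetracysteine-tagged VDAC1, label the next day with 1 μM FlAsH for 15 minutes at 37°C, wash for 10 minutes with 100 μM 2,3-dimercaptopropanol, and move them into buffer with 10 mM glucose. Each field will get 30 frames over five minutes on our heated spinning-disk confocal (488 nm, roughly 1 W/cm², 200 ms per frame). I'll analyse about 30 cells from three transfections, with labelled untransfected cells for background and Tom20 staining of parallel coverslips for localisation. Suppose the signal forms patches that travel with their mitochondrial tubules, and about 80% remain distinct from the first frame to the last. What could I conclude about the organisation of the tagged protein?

Your camera reports bound FlAsH per focal volume, so first consider what would glow without tagged VDAC1. FlAsH also binds endogenous thiols and hydrophobic sites, but your dithiol wash reduces this, and the labelled untransfected cells measure what remains. Background would have to approach patch brightness to explain the pattern, which you would see.

If the tagged protein were spread evenly, you would expect fairly continuous tubules, brighter at crossings and swellings. Crossings and focus effects should change as mitochondria move, so they would rarely give patches that travel with a tubule for five minutes. Swellings could, but beading widespread enough to explain your result should also show in Tom20 staining of the transfected coverslips.

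Illumination could generate reactive oxygen species and depolarise mitochondria. However, you expose each field for only six seconds in total, roughly 6 J/cm², which is a modest imaging dose. More decisively, the patches are present in the first frame and the mitochondria remain tubular, so accumulating light damage is a poor explanation for them.

With low background and comparatively smooth Tom20 tubules, you could conclude that tagged VDAC1 is unevenly distributed in mitochondria-associated domains, about 80% of which persist for at least five minutes. That describes the tagged protein at this expression level and at roughly 250 nm resolution. It does not establish oligomeric state or the arrangement of endogenous VDAC1, and individual molecules may still exchange in and out of a persistent patch.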